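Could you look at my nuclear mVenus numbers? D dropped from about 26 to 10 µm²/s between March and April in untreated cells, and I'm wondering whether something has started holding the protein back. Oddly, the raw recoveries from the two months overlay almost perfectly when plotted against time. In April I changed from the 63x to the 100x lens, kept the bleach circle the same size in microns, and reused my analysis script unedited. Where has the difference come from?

The drop almost certainly comes from the script. Matching recoveries from the same sized circle mean the same mobility, so nothing suggests the protein is being held back.

D scales with radius squared, and 26 multiplied by (63/100)² is 10.3, just what you got. My bet is that the script has a fixed radius in pixels and reads the pixel size from each file, making April's circle seem only 63% of its true width. A hard-coded old pixel size with a measured radius would have pushed D up instead.

Print the radius in microns that it uses for one file from each month, and compare that with the actual bleach circle. Correct it and rerun April, which should return to about 25 µm²/s, along with any treated samples imaged at 100x.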